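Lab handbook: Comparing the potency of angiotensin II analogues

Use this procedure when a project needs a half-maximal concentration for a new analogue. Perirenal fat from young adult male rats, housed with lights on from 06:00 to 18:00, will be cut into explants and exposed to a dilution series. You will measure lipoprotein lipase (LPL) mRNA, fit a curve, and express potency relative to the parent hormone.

The customary overnight fast and dawn dissection can flatten even the parent hormone's curve, leaving no potency to estimate.

1. Keep food available until euthanasia, because a 12-hour fast abolishes LPL mRNA suppression.
2. Dissect at 12:00. Fat collected 6 or 12 hours after lights-on responds, while lights-on and mid-dark fat shows no detectable response.
3. Fix the preculture length, since it is unsettled whether timing still matters after about two days.
4. Include vehicle and 1 µM angiotensin II for 12–24 hours for each rat to verify responsiveness. Fit curves once this reference shows suppression.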